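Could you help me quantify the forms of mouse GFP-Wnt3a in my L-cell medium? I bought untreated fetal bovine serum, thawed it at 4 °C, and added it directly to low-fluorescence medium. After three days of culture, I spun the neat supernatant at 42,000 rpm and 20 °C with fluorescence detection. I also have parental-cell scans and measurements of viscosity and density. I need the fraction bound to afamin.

A quick estimate from peak heights would overstate the afamin complex, because its peak is sharp while the larger assemblies spread out. Integrate the areas as usual.

Serum history matters when a 56 °C treatment has impaired afamin complex formation, leaving a diminished 7 S peak and mainly large assemblies. Your untreated serum went straight from a cold thaw into culture, so that cause is absent. You need neither a heating comparison nor extra afamin.

Fit c(s) to your existing scans and use your viscosity and density values to convert to water at 20 °C. Use the parental sample to remove background, including the albumin-associated peak at 4.2 S. Then divide the area around 7.0 S by the total remaining area, and report that as your afamin-bound fraction. Group the probable trimer at 9.6 S with the faster species, without assigning masses.

Roughly a third in the complex and half in assemblies would be ordinary for intact serum. Those assemblies appear to be active and dissociable, so their presence gives you no reason to repeat the preparation.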